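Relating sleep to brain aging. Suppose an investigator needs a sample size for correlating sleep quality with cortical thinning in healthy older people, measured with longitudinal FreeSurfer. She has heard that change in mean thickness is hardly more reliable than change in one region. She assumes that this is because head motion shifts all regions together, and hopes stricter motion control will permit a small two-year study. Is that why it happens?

The effect is real: whole-cortex thinning is measured about as reliably as thinning in a typical region, or slightly better. Its cause is less settled. A likely explanation is that averaging smooths away true differences between people's slopes together with the noise. Errors shared across a scan could also be responsible, but she cannot budget on motion control curing it.

Longer observation does work. Reliability averages near 0.25 after two years and 0.7 to 0.8 after six to eight. Because a correlation shrinks by the square root of reliability, a two-year design roughly halves it and needs about three times as many participants as the longer design.

She should choose the measure her sleep hypothesis concerns and obtain its slope variance, S, from comparable long-term cohorts, in percent-per-year terms. Its error variance, E, is half the variance of percentage differences between separate-day rescans. With T as the sum of squared deviations of scan years from their mean, reliability is S/(S + E/T) under linear change and independent errors. She should then plan six to eight years, multiply her anticipated correlation by the square root of that reliability, and size the sample for the result.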